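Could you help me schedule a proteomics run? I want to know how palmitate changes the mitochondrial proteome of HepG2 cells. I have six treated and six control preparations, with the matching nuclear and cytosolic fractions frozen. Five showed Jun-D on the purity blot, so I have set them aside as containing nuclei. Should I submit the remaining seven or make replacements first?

Reassess all twelve with histone H3 before doing either. Jun-D, like c-Jun, also lives in HepG2 mitochondria, so its band cannot demonstrate nuclear carryover. Excluding samples on that basis could waste good replicates and bias your comparison.

Blot equal protein from each preparation beside its nuclear fraction, which must give strong H3. Submit those with little or no H3 on a long exposure, provided VDAC1 is enriched and tubulin is faint, whatever their Jun-D signal. Replace only the preparations that fail these criteria.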